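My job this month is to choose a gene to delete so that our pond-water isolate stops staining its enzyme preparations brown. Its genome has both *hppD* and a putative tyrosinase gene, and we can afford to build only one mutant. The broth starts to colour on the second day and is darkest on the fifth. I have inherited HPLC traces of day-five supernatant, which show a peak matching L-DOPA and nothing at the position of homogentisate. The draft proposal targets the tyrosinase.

I cannot choose a gene from these traces. Free homogentisate can almost vanish while a culture is still darkening, probably by oxidizing into products that keep polymerizing. A blank on day five therefore fits pyomelanin perfectly well. L-DOPA does not settle it either, since unpigmented cultures can contain it too.

I need a new culture, sampled as soon as the first brown tint shows. Half a day's delay could cost most of the signal. That timing rests mainly on one *Aeromonas* strain, so I will also sample every six hours from late on day one through day three.

I will clear each sample at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL, spin again and freeze at −20°C. Then I will run C18 HPLC at 290 nm and confirm any candidate peak by spiking.

If homogentisate appears around onset, *hppD* becomes my target. The deletion should remove both precursor and colour, and complementation should restore both. Until then, the tyrosinase proposal waits.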